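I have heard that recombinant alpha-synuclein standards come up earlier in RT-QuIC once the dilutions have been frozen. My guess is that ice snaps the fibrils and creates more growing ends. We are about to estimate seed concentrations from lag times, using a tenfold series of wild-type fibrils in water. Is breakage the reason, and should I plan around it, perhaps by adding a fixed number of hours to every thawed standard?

Do plan around it, but a fixed correction will fail because the shift is largest at low concentrations. Breakage is possible, though it has not been demonstrated, and altered fibril structure explains the behaviour at least as well.

The effect itself is clear in one assay, with unsonicated wild-type fibrils frozen in liquid nitrogen and thawed at room temperature. In water, one cycle markedly shortens lags and five shorten them further. A thawed dilution read against a fresh curve therefore appears to contain too much seed. In cerebrospinal fluid, the same fibrils show no evident change, which does not guarantee that patient seeds are equally stable.

To test your conditions, divide standards of 50 pM and 50 nM final into unfrozen and once-frozen halves, keeping tubes, mixing and time as liquid alike. Run triplicates and unseeded controls on one plate. A gap beyond replicate variation, confirmed another day, means continuing to dilute fresh. Agreement permits one freeze, with later checks of stored aliquots.

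Whatever the mechanism, give standards and samples the same diluent and freezing history, and build your first curve entirely from fresh dilutions.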